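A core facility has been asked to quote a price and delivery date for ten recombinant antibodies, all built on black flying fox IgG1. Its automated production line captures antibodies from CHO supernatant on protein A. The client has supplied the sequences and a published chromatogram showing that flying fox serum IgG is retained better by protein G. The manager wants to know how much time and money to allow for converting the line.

Base the quote on the subclass being made: black flying fox IgG1 purifies on protein A, so plan a pilot on the existing line.

The reason follows from what a chromatogram adds together. If subclass i makes up a fraction fᵢ of the IgG, and a resin retains a fraction rᵢ of that subclass, total retention is R = Σfᵢrᵢ. A low R can conceal a well-retained minor subclass. For a recombinant antibody, one f equals 1, and only that subclass's r matters. Its value depends on the Fc residues touching the resin at the CH2–CH3 junction. Subclass mixture remains an untested explanation for flying fox serum, but the sum shows why the client's figure cannot justify conversion.

Load one supernatant below capacity, wash at pH 7.4, elute at pH 3.0 and neutralise promptly. Measure heavy chain in the load, flow-through and eluate. Use that recovery to set culture volumes and price, because equal yield on the two resins is not established. Budget for protein G only if substantial intact antibody escapes.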